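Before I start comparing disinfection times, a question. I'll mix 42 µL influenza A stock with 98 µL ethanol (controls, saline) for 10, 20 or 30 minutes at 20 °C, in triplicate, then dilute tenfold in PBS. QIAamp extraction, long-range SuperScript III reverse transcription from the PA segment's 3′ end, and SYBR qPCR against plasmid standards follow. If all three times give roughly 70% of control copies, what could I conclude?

You could conclude only that most PA RNA remains recoverable and copyable, with no detectable further loss between 10 and 30 minutes. You couldn't say that 70% of the virus is still infectious, or that the three times disinfect equally well.

Let me work through it. Assuming absolute ethanol, 98 µL in 140 µL gives about 70%. That disrupts influenza's envelope and denatures its proteins, typically within roughly a minute in suspension. Would your assay notice? Long-range reverse transcription detects breaks or lesions that stop the enzyme, so it can follow inactivation when the genome is what gets damaged. Ethanol leaves RNA essentially intact, which is why we use it to precipitate and wash RNA. The extraction then recovers genomes from infectious and inactivated particles alike. Infectivity could therefore fall by several logs while your copy number hardly moves.

As for the missing 30%, that's only about half a qPCR cycle. A modest difference in recovery, perhaps from precipitated material, could explain it and would fit the lack of a time trend.

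I'd switch to a plaque or TCID50 assay on MDCK cells. Your tenfold dilution leaves about 7% ethanol, so dilute further and include cytotoxicity and neutralization controls. I'd also try 15, 30 and 60 seconds, because all three of your current times will probably leave no detectable infectious virus.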